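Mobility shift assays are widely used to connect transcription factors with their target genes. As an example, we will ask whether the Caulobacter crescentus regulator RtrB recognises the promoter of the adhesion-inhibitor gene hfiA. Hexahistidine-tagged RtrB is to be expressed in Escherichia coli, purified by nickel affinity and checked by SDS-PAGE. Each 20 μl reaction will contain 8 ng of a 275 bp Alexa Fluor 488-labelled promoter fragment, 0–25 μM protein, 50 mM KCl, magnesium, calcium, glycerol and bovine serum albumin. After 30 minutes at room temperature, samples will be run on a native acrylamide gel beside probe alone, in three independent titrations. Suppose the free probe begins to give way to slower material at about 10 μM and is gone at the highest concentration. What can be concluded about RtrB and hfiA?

A native gel separates free DNA from DNA carrying protein, whether or not the protein has recognised a particular sequence. Most DNA-binding proteins also bind arbitrary DNA weakly, often in the micromolar range and especially at low salt. Here the probe is roughly 2 nM, so shifting begins only at a several-thousandfold protein excess, with no competitor DNA present. Albumin does not substitute for competitor, and at 10 μM RtrB even a 0.1% contaminant from E. coli would outnumber the probe. Nonspecific binding, sticking to the dye or aggregation could each give this result in all three titrations.

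We can therefore conclude only that the preparation retards this fragment at high concentrations. Recognition of the hfiA promoter has not been demonstrated. To test it, we should titrate an unrelated fragment of similar length and GC content bearing the same label, and compare competition by unlabelled promoter and unrelated DNA. A clear preference for the promoter would support specific binding, although regulation of hfiA would still require expression measurements in cells.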